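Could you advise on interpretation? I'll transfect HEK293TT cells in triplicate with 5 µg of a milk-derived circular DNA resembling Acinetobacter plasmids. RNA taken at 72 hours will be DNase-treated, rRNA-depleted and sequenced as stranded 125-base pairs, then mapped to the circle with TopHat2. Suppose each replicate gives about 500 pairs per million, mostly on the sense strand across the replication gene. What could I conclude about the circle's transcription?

One question is whether the reads could come from the cells themselves. HEK293TT cells express human, adenoviral and SV40 sequences, none of which should resemble an Acinetobacter-type replication gene closely enough to align as paired 125-base reads. Chance matches would cluster in short or low-complexity stretches. Producing 500 pairs per million across the gene would require a well-expressed, nearly identical transcript, which is implausible. Mapping untransfected-cell reads would confirm this cheaply.

Residual transfected DNA is a more realistic contributor, because the input is large and DNase digestion is imperfect. However, double-stranded DNA would give reads on both strands in similar numbers around the whole circle. It could explain a low, even background, but not a predominantly sense signal over the gene. Antisense coverage provides a rough ceiling on its contribution.

The supported conclusion is that the circle is reproducibly transcribed in HEK293TT cells at 72 hours, mainly in the sense direction across the replication gene. The signal is substantial, at about 10,000 pairs in a library of 20 million. It does not by itself establish translation, replication or a strong promoter, since many template copies may contribute, and faint antisense signal should not be called transcription without further evidence.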